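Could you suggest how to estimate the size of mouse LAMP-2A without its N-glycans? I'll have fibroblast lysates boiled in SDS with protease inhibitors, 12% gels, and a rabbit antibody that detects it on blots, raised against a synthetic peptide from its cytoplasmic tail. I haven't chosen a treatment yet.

Proteolysis during incubation is the usual fear, but your boiling and inhibitors address that.

More interesting is that you will modify a protein and expect one antibody to keep recognising it. When a treatment disturbs the recognised feature, intact protein seems to vanish. Clone GL2A7 can do this with mouse LAMP-2, giving a blank lane after PNGase F, although results are mixed and its users should check for themselves.

That requires a binding site that digestion can change. Yours is a plain peptide from the cytoplasmic side, which carries no N-glycans, so the enzyme leaves it as it was.

Go ahead with a standard PNGase F digest and the customary no-enzyme lane, using your present antibody. Expect roughly 40–50 kDa, estimated at 0.11 kDa per mature residue plus a little for remaining O-glycans.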